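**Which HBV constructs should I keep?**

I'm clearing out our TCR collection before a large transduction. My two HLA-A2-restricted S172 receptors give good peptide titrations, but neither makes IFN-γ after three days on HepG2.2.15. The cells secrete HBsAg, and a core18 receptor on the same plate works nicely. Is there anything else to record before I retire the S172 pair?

**Best answer:** Keep both for now. Your core18 control says nothing about S172 display. An S172 receptor can miss HepG2.2.15 and still recognize infected HLA-A2-positive HepaRG. Low envelope plus middling avidity may be responsible, and cell type could matter too, though evidence is sparse.

Check by varying both: repeat alongside high-envelope HepG2-SML and S-transfected, HLA-A2-expressing HeLa, with antigen-negative controls for each background. Measure killing as well as IFN-γ. Retire a receptor for nonrecognition only if it fails where another S172 receptor responds specifically, and start future screens with this panel.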